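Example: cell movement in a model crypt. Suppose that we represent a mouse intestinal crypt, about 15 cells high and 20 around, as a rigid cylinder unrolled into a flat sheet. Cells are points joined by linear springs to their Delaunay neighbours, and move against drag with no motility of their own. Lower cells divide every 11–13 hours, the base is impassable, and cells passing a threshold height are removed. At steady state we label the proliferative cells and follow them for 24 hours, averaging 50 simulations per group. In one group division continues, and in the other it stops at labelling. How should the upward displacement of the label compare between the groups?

Division crowds the lower crypt and compresses the springs. Because the base is impassable and cells are removed at the top, the resulting pressure gradient drives cells upward. Continued division keeps renewing this pressure. Stopping division leaves the existing compression in place, and drag prevents it from relaxing instantly, so cells keep rising for a while.

Could that residual movement be an artefact of the flat sheet, the neighbour rule or the removal threshold? Both groups share these features, and any compressed column with a closed base and an open top will expand upward. These choices affect the distance and relaxation time, but reversing the ranking would require added cells to reduce the upward push. Over 24 hours, the dividing group gains about two rounds of new cells, and averaging 50 simulations should leave little noise against that difference.

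The label therefore rises in both groups, but substantially farther with continued division. After arrest, it rises at a declining speed towards a plateau as the stored compression is spent.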